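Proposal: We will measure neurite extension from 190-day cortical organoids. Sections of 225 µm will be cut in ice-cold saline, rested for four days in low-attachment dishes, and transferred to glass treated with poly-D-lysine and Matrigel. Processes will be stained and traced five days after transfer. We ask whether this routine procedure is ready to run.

Review: Many would query the tissue's age, but 190 days is within the range at which slices can attach and sprout.

My concern is the interval between preparation and use. Cells adapt to wherever they are kept, and that state persists into the next step. In yeast, the ADH2 promoter is strong in ethanol-grown cells but weak in cells that reach ethanol by exhausting glucose, possibly because protein synthesis is then limited.

Your slices would reach the glass by way of four days afloat. Qualitative experience shows that this can prevent attachment, perhaps through healing of the cut face, so you risk losing the samples and faulting the Matrigel.

Please revise before starting. Leave the organoids intact until plating day and shorten the rest to 1–3 hours. Do not slice earlier to avoid necrosis, as dead cores generally drop out. Plate any slice with a healthy rim, including rings.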